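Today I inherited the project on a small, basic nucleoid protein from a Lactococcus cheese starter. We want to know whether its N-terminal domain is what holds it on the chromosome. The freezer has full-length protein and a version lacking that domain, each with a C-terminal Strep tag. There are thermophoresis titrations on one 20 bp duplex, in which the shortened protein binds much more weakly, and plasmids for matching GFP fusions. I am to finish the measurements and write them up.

Ordinarily I would compare the two KDs and assume that the shared tag drops out. But it might obstruct a secondary binding surface, which the whole protein can spare and the truncation depends on. I would then blame the missing domain for damage done by the tag. Showing that tagged full-length protein behaves normally would not settle this.

First, I will predict DNA-binding residues along the entire sequence, ends included, and position tags away from likely patches.

Next comes the essential work. I will make both proteins with a cleavable tag, cut it off, and remove free tag, protease and uncleaved fusion. Should cleavage fail, I will prepare both proteins tagged at the N terminus and both tagged at the C terminus.

I will titrate the old and new pairs against roughly 1 nM labelled DNA of 20, 40 and 60 bp, keeping buffer and GC content constant. Length could reverse the outcome too, since short DNA may not accommodate every contact. Longer probes also help expose dye interference.

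For each length and tagging state, I will compute R = KD(truncated)/KD(full-length), followed by R(tagged)/R(untagged). If that quotient departs from one by more than replicate error, the tag is changing the deletion's effect.

In the bacteria, I need both proteins with GFP at each end in turn, or untagged versions detected by antibody. Similar expression, size and localization will not clear the tag. I will also check oligomeric state, because the deletion could remove a dimer interface.

I will call the domain required only if binding is lost whatever the tagging and length. Weaker binding means it contributes, and untagged results take priority. If I manage only one arrangement, I must limit the claim to that fusion and acknowledge possible interference.

The evidence for this artefact is narrow, with obstruction inferred and its frequency unknown. If my untagged pair gives the same answer, I can skip further tag controls.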